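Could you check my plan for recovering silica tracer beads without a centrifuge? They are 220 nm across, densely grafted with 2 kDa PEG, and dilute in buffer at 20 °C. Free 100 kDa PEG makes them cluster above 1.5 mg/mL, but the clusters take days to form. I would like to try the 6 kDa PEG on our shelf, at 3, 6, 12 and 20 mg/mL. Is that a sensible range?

Your tubes would probably all stay dispersed. On PEG-grafted beads, allow 40–50 times the mass concentration when replacing 100 kDa PEG with 2–8 kDa chains. Your first estimate is therefore 1.5 × (40–50) = 60–75 mg/mL, with no further molecular-weight conversion.

Hard-sphere and overlap scaling suggest much less, but both ignore the graft. Small coils may penetrate that layer, and its soft repulsion may mask their short-ranged depletion attraction.

Prepare a 300 mg/mL stock in your buffer. Mix beads 1:1 with dilutions of it to give 0, 30, 45, 60, 75, 100 and 150 mg/mL, keeping your working bead concentration and temperature. Look for rapid separation and sediment, comparing with the polymer-free tube because silica slowly settles by itself. Refine around the lowest positive dose, or extend upward if none responds. Then dilute the sediment below onset to confirm that your tracers redisperse.

The multiplier rests on thin evidence from polystyrene beads, and its explanation is untested, so let this series decide the dose for silica.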